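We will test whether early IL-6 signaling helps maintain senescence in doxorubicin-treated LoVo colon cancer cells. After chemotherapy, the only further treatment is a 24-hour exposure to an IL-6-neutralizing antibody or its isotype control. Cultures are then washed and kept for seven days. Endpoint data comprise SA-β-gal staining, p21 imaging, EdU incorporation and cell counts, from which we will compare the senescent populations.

Scoring will follow the usual definition of SA-β-gal-positive, p21-positive and EdU-negative. Requiring SA-β-gal becomes misleading after a lysosomal inhibitor such as bafilomycin A1, which can suppress staining for a week after washout while cells otherwise remain senescent in appearance. Our pulse is a cytokine-neutralizing antibody, and neither arm receives a lysosomal inhibitor, so the stain stays in the definition. We will stain both arms together, score them blind with the same thresholds, and compare the senescent fraction and the number per dish across independent cultures.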